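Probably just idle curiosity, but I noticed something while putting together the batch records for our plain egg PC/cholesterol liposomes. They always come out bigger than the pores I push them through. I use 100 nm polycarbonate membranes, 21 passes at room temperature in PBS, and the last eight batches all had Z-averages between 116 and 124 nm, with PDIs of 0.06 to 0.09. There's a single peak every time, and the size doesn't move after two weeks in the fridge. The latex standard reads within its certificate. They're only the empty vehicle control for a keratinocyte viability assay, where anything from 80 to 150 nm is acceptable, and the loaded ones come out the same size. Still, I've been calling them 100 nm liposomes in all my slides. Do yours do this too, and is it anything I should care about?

That's normal for extruded liposomes, and nothing you need to fix. Egg PC/cholesterol through 100 nm membranes commonly comes out at around 110 to 130 nm by DLS, for two main reasons:

1. The vesicles deform. Fluid bilayers elongate as they squeeze through a pore, then relax into spheres slightly wider than it. Cholesterol stiffens the bilayer and tends to nudge the size up.
2. The Z-average is an intensity-weighted hydrodynamic diameter. Larger vesicles scatter much more light, so it sits above the number average even in a narrow distribution.

Eight batches within 8 nm of each other, with PDIs below 0.1 and no change on storage, show a well-controlled process. They're comfortably inside your assay window and match the loaded ones, which is what matters for a vehicle control, so keep the protocol as it is.

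Calling them "100 nm liposomes" is common shorthand, but I'd change the slides to "approximately 120 nm liposomes (extruded through 100 nm membranes)". In a methods section, give the mean Z-average and standard deviation across the eight batches, along with the PDI, buffer and measurement temperature.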